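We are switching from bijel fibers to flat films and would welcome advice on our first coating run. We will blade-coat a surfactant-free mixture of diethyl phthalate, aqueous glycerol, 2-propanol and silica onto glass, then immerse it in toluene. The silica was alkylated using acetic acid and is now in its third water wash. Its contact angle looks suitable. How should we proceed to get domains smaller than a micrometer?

Raise that aqueous dispersion to pH 7–8 now, adding 0.1 M NaOH while watching a meter. Afterward, pellet and resuspend it twice in 2-propanol and prepare your coating mixture.

Washing alone stops near pH 3, leaving particles weakly ionized even after solvent exchange. Neutralizing them can shrink domains about tenfold, despite what electrostatic barriers to adsorption would suggest. Your contact angle barely registers the difference.

This guidance comes from fibers, so coat one film with unadjusted particles too, and compare confocal sections through the full thickness before tuning the blade gap.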